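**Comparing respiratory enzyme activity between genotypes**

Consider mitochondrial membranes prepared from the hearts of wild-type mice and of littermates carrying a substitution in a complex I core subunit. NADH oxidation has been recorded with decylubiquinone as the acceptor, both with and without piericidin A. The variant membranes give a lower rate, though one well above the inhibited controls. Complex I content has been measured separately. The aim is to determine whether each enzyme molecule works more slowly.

The choice of electron donor depends on the source. In organisms such as Yarrowia, the alternative dehydrogenase NDH2 contributes piericidin-insensitive NADH oxidation, sometimes even after purification, and deamino-NADH is required to isolate the complex I rate. Mouse heart lacks NDH2. The NADH measurements are therefore suitable and can be analyzed in the ordinary way.

First, fit the linear portion of each trace. For A340 minus A380, specific activity in µmol/min/mg equals |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path length in cm × protein in mg/mL). Next, use the inhibited controls to establish background, checking that piericidin brings both genotypes to a similar level, and subtract it. Because the variant rate clearly exceeds background, it can then be divided by relative complex I content. Report the unnormalized activity and the content alongside this ratio.

If the deficit disappears on normalization, lower abundance explains it. If it persists, the enzyme is less active on average, although assigning a catalytic role to the residue requires structural or spectroscopic evidence.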